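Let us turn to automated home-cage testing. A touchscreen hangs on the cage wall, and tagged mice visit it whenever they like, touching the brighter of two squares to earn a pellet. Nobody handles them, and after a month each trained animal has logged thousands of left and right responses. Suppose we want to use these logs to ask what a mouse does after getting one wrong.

Nothing in those logs guarantees that the mouse was looking. It may poke one side blindly for a while, then recover, and these error-rich runs can make a switcher look like a repeater overall. You would see positive error weights hardly fading with lag, and repetition climbing with each successive mistake. So begin by fitting a hidden Markov model with a logistic choice rule in each state. Estimate error effects within the stimulus-driven state, using the original trial order. Then confirm that the same procedure finds no comparable switching in simulated mice lacking history effects.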